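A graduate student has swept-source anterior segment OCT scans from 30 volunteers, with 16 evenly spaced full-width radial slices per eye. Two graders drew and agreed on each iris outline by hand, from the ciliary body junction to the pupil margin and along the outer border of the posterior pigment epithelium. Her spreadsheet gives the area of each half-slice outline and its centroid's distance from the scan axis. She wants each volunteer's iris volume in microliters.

The usual approach is to sweep the outlined areas around the scan axis, and its weakness is that tissue outside the outlines is never counted. That matters when software draws them, because it tends to lose the dim root and the pupil margin, leaving the iris about 7-10% too small. Here, however, graders traced the full extent of the iris. There is no automatic truncation to repair, and the ordinary calculation applies.

A small patch of area dA at distance x from the axis, turned through an angle θ, sweeps out a volume θ × x × dA. Integrating over one outline gives θ × A × r, where A is its area and r is its centroid's distance from the axis.

N full-width slices provide 2N half-slices, so each represents θ = 2π/(2N) = π/N. Adding the wedges gives

V ≈ (π/N) Σ(A × r).

She should therefore sum the 32 products for each eye and multiply by π/16. Working in millimeters yields cubic millimeters, which equal microliters. She can report these values directly, noting the usual uncertainty of tracing the root. Adding a software offset would count the same tissue twice.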